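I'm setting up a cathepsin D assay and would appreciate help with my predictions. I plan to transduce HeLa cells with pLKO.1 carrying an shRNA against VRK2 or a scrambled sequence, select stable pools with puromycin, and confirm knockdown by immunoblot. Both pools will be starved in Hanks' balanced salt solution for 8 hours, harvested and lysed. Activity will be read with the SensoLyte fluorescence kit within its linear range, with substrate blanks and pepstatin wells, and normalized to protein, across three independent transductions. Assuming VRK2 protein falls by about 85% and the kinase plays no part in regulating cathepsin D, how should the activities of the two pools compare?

If VRK2 has no role here, I need some other route by which the pools could differ. Off-target silencing is one, and three transductions of the same hairpin would all reproduce it. But seed-mediated repression is usually modest, roughly under twofold, and would have to hit cathepsin D or something that substantially controls its production or maturation. That is possible for any hairpin, but I have no reason to expect it of this one.

Then I wonder whether anything runs out during starvation. Eight hours without amino acids slows synthesis, but mature cathepsin D lasts roughly a day or more, so I would mostly be measuring enzyme already present. Total protein might fall by roughly 10 to 20%, raising activity per milligram similarly in both pools. Assaying lysate in acidic buffer removes any difference in lysosomal pH, while the linear range and pepstatin wells cover substrate depletion and unrelated proteases.

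I therefore expect essentially equal pepstatin-sensitive activity per milligram, with a knockdown-to-scrambled ratio near 1 and rough scatter of 10 to 20%, despite the 85% loss of VRK2. If a consistent difference did appear, I would test a second hairpin or a resistant rescue construct before attributing it to the kinase.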